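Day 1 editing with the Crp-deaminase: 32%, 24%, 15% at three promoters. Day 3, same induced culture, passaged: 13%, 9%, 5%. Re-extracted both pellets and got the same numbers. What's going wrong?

Most likely, you've sampled past the peak. Editing with these fusions can top out around a day and then fall despite continued induction, even with an intact construct. Fixed edits don't revert at that rate, so the probable cause is that edited cells are being outgrown. All three sites fell to roughly a third of their starting values, which fits, though it doesn't prove the mechanism.

- Heavily edited cells may grow poorly, because you're mutating Crp sites across the genome. Even a harmless edit declines if its carriers have costly ones elsewhere. Shorten the induction, and try less inducer.
- Cells with a broken or lost construct can also take over. Start from fresh transformants, keep them repressed until induction, and maintain selection. If you use ampicillin, switch to carbenicillin or another marker.
- Some day 1 signal could be unrepaired uracil that never became a fixed mutation, if your polymerase reads through it. A few hours of uninduced outgrowth before harvest reduces that contribution.

Plate the day 3 culture with and without antibiotic, then sequence the whole plasmid from several resistant colonies and test whether they still edit. Missing or inactive constructs confirm takeover, while working ones point to the other two causes.

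For mapping, allow enough growth to fix edits but little competition. Induce three independent cultures at an OD600 of about 1.0, diluting fivefold into fresh inducer every 12 hours. Save pellets at 8, 12, 24 and 36 hours, check your three promoters against a deaminase-only control, and sequence genomes from the peak. Of your existing pellets, use day 1.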